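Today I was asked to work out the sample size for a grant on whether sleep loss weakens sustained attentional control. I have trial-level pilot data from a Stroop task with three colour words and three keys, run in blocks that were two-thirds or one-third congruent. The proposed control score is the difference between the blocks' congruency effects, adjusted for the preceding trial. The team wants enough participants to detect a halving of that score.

Before calculating power, I need to know what this score measures. A word brings back the response from its last appearance, even several trials ago, beyond the reach of our adjustment. That response is correct on two-thirds of congruent and one-sixth of incongruent trials in the mostly congruent block, but on one-third of each in the other. Half the repetition benefit thus enters our score without any control.

In the unfiltered pilot, I will find each word's latest occurrence within person and block, coding +0.5 if its response matches the current requirement and −0.5 otherwise. After removing first appearances and trials with current, preceding or last-occurrence errors, I will fit the multilevel congruency-by-block model with and without that code. Published findings disagree, so I must check how much survives here.

If nothing does, retrieval suffices, and recruiting more people will not make this a control measure. A remainder could still be contingency learning. I will therefore propose piloting unbiased diagnostic words, equally often congruent in both blocks, and basing the sample size on those.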